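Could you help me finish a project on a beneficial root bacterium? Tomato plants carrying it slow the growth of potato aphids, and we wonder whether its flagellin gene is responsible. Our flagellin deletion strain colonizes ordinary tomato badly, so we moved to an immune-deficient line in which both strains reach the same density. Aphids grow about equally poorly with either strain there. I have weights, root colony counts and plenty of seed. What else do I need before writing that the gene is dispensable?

What catches my eye is that you matched colonization by altering plant immunity, which may also alter what the plant does to aphids. An aphid that avoids feeding and one that drinks harmful sap can weigh the same. Your matching weights therefore neither validate the mutant line nor clear the gene. Here is my plan.

1. Grow both tomato genotypes with no inoculum, the intact strain or the deletion strain, and recheck colonization. Ordinary tomato with the intact strain is your reference.
2. Weigh at least 24 one-day-old nymphs per treatment, then reweigh after five days. Calculate relative growth rate as (ln final weight − ln initial weight)/days.
3. Move every group to healthy, uninoculated ordinary tomato and measure growth again. Recovery means matching the growth rate of transferred controls from the same genotype, even if the aphids remain smaller.
4. Record 12-hour electrical penetration graphs from about 15 separate adults per treatment. Compare phloem ingestion time with matching controls, overall and in each half, since differences may appear late.
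5. Measure any candidate deterrent, and test whether resistance vanishes in plants unable to make it.

Where growth falls, less ingestion followed by recovery indicates deterrence. Normal or greater ingestion without recovery indicates toxicity. Leave other patterns unresolved.

The decisive question is which treatment shares the reference mechanism. If the deletion strain does so once colonization is restored, flagellin is unnecessary as a trigger, though it may help by supporting colonization. If the intact strain alone acts differently, and only in the mutant, that suggests a latent activity which does not explain ordinary protection. Check the attribution with candidate proteins expressed in plants singly and in pairs, including any product of an overlapping gene that the deletion damaged.

This reasoning comes from limited work on virus-infected Arabidopsis, so establish each mechanism in tomato yourself. Toxicity will remain an inference until you identify its cause.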